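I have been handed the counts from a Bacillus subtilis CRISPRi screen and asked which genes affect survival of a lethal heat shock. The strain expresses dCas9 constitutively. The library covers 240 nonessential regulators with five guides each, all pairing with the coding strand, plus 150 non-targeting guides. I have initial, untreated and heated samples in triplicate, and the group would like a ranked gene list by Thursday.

Can I simply average each gene's guides? That goes wrong when a library covers both strands and includes dosage-sensitive genes, such as those for ribosomal proteins. Their strong guides vanish before treatment, while their mildly repressing template-strand guides persist and can protect against killing. Those guides then need their own analysis as partial loss-of-function alleles.

Here, though, every targeting guide pairs with the coding strand, and the targets are nonessential. There is no template-strand class to separate, so the ordinary gene average is right.

I will convert counts to frequencies, then calculate log2(untreated/initial) for baseline fitness and log2(heated/untreated) for the heat response. I will put the count cutoff where the replicates stop agreeing and keep genes with at least two guides above it in the untreated samples. The non-targeting guides supply the null, giving Z = (gene mean − null mean)/null standard deviation. Each gene also gets a Mann-Whitney test against that null, corrected for multiple testing.

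Thursday's list will be ranked by Z, with a recommendation to confirm the leading hits by colony counts.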